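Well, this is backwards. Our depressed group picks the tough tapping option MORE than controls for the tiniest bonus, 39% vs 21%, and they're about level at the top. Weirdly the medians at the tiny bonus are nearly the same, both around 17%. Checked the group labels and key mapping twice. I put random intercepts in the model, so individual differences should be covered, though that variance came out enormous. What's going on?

You probably have a subgroup of depressed participants who choose hard regardless of the bonus. That would raise the mean, leave the median alone and inflate the intercept variance. If about a quarter always chose hard and the rest behaved like controls, you'd get roughly your 39%. They also prop up the mean at the top, so level scores there could hide a deficit in your other patients. These inflexible responders can be more common among patients, but not in every sample, so check yours.

Random intercepts don't cover this. They assume one normal distribution of baseline preferences, and without random slopes everyone in a group gets the same reward sensitivity. Plot each person's proportion of hard choices against bonus. Count always-hard and always-easy responders separately, and compare groups with Fisher's exact test.

Choosing hard every time needn't mean high motivation. The cause is unclear, so compare those people's symptoms with the other patients' and check the following:

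- The hard option may be too easy for them. If targets come from a tapping calibration, slowing or low motivation at that stage buys an easy target. Look for low calibration rates, near-perfect completion and task tapping that beats their supposed maximum. Next time, use the best of three encouraged attempts and recalibrate if they exceed it.
- They may be following a rule, such as thinking they ought to try their hardest, or may have misunderstood the payoffs. Expect ordinary calibration and quick choices that ignore the bonus. Check debrief notes and whether they share a tester, then add a comprehension check and say that either choice is fine.
- They may be choosing hard without doing the work, which would show as poor completion. Make sure failed trials neither pay nor end sooner.

For the current data, add random reward slopes and check whether the model reproduces the individual curves. If there are two clear clusters, consider a mixture model. Report the full sample alongside a sensitivity analysis, labelled post hoc, that drops inflexible responders from both groups. From each fit, give group differences with confidence intervals at each bonus and for top minus bottom. Dropping always-hard responders automatically lowers the mean more in the group that loses more, so if the fits disagree, report two findings: how often each group responds inflexibly, and how the rest differ.

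If the plot shows no cluster and those checks are clean, treat it as real variation among your patients. Either way, the medians argue against the typical depressed participant being more willing to work.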